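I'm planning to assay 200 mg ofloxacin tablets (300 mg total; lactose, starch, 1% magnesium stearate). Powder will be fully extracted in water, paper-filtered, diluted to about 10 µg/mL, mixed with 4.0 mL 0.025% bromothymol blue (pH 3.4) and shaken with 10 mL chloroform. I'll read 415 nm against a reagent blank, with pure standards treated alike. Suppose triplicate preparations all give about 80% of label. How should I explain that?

A result of 80% means that about 40 mg of ofloxacin per tablet is unaccounted for, so any analytical explanation must remove a fifth of the signal from samples while sparing the standards.

Excipients are the obvious difference between the two. However, each tablet contains only 100 mg of them, so a solution with 10 µg/mL of drug carries at most about 5 µg/mL. Lactose is neutral and stays in the water, while starch is largely filtered out. Magnesium can bind fluoroquinolones, and stearate could in principle pair with the drug, but 3 mg of magnesium stearate is roughly 5 µmol against 550 µmol of ofloxacin. Even if it all dissolved and each of its ions captured a drug molecule, the loss would be under 3%. In practice it is poorly soluble, and both interactions are weak at pH 3.4.

Dye shortage is another possibility. The reagent supplies 1 mg, or about 1.6 µmol, whereas even a 10 mL sample aliquot holds only about 0.28 µmol of drug. That is roughly a sixfold excess, and any incomplete partitioning into chloroform is shared by standards at matched volume and pH.

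The filter paper is a further step at which drug could be lost. With extraction complete, it would have to retain a fifth of the drug from the concentrated extract, which is implausible for ordinary paper at milligram loads, especially if the first filtrate is discarded.

The best explanation is therefore that the tablets really contain about 160 mg of ofloxacin, provided the standard concentration and dilution arithmetic are right. The result should be reported as low content, outside the usual 90–110% limits, and should not be attributed to excipient interference. A formal finding against the batch would warrant confirmation by the pharmacopoeial HPLC method, which could also help distinguish underfilling from degradation.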